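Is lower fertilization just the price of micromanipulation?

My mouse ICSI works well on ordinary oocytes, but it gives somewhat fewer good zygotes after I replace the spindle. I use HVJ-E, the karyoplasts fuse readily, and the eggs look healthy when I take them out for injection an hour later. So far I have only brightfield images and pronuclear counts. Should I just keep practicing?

Your timing may matter more than your hands. An egg can look healthy in brightfield although aspiration and HVJ-E fusion have already activated it. An hour later, its chromosomes may be separating with no sperm present. Fix a few just before you would inject, label tubulin and DNA, and look for anaphase.

The remedy is to fertilize before you enucleate. Working with a handful of eggs, deliver sperm away from the spindle and go directly into about 2.5 µM cytochalasin B. After 5–10 minutes, take out the recipient spindle and pick up the donor's. Treat half of that karyoplast with HVJ-E for 40–60 seconds, place it under the zona, and press for 3–5 minutes. Once it fuses, wash well so the polar body can form. Done without delays, this can recover most of the shortfall.

Reports from different labs disagree, so verify it on your bench. Run about 80 oocytes each way, matched for day and age, plus plain ICSI. Score eggs with two pronuclei and a second polar body out of all those reconstructed.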